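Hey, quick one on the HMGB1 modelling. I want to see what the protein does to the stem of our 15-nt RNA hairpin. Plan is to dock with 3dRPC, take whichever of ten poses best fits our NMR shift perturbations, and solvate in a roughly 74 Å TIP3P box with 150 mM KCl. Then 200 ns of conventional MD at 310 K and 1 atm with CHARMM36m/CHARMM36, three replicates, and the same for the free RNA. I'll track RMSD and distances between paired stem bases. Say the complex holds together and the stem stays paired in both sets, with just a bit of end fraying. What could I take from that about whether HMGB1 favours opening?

Let's imagine we report that HMGB1 leaves the stem alone, and an experiment later shows that it promotes opening. Our replicates agreed, the complex held and the free RNA behaved. Where could we have gone wrong?

We would first look at the clock. We have 600 ns per condition, all starting from a paired stem. Terminal pairs fray within nanoseconds, but internal pairs typically open far more rarely, and a stable hairpin unfolds over roughly tens of microseconds to milliseconds or longer. Suppose the free stem opens once per millisecond and HMGB1 speeds that up a hundredfold. We would expect only about 0.06 events across all our bound runs. A large effect and no effect would then look identical, and the free RNA control cannot expose that because it is trapped in the same way. This is very likely here.

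Next we would look at the starting pose. Rigid docking of a folded hairpin selects complexes that accommodate a folded hairpin, and shift perturbations help locate the interface without uniquely fixing its geometry. If HMGB1 works by capturing transiently opened RNA, we have never presented it with that state. Whether it does so is unknown, but these runs could hardly reveal it.

So we could say that this pose is compatible with a paired stem for 200 ns, but essentially nothing about whether HMGB1 favours opening. For that we need the opening free energy with and without protein, for example from umbrella sampling along a stem-pairing coordinate, using several poses and checking convergence from both open and closed starts. We should also make sure the box fits the extended RNA plus protein. Since we have NMR, imino proton exchange with and without HMGB1 would provide a direct experimental check.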